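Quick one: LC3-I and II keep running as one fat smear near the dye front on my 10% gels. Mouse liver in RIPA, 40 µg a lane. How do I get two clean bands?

Switch to a 15% gel, or a 4 to 20% gradient. LC3-I and LC3-II run at about 16 and 14 kDa, so on a 10% Tris-glycine gel both travel with the dye front.

1. Clear the lysate twice at about 16,000 g for 15 minutes at 4°C, avoiding the floating fat, because liver lipid smears this region.
2. Load 15 to 20 µg, heated for five minutes at 95°C in reducing sample buffer. Keep the volume small, since RIPA detergents distort small bands.
3. Run at 80 V through the stack, then 120 V, stopping when the 10 and 15 kDa markers are well separated and the dye is still on the gel.
4. Transfer to 0.2 µm PVDF in 20% methanol, at 100 V for 45 to 60 minutes in the cold, to limit loss through the membrane.

Include lysate from cells given 50 µM chloroquine for four hours to identify LC3-II, the lower band, which can be faint in fed liver. Use fresh lysate or single-use aliquots, as LC3 tolerates repeated thawing poorly. If the bands still merge, a 16% Tricine gel should separate them.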